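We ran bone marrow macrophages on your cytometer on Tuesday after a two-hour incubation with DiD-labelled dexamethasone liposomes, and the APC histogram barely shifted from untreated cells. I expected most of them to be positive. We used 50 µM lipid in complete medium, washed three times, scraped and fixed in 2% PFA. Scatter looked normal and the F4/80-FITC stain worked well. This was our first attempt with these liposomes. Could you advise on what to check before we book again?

I'd check the liposomes' fluorescence first, as macrophages should normally give a clear shift under those conditions. Your scatter and F4/80 suggest the cells are fine, and PFA alone preserves DiD.

Read the liposomes on a plate reader at about 640/675 nm, diluted equally in PBS and in ethanol, alongside DiD standards in ethanol. A weak ethanol signal means too little dye was incorporated or it was lost during extrusion or purification. A strong signal in ethanol but very little in PBS suggests quenching. For either, remake with about 0.1 to 0.5 mol% DiD, added to the lipids before drying the film.

If they are bright, slow uptake is next, especially with PEGylated or neutral liposomes. Try 50 and 200 µM for 2, 6 and 24 hours, and look under a microscope with a Cy5 filter before booking. Liposomes containing 10 to 20 mol% phosphatidylserine make a good uptake control. Avoid detergents and methanol, which extract DiD.

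FITC uses the blue laser, so it doesn't confirm that red detection worked. Ask us to review Tuesday's red laser QC and your APC voltage. Next time, bring untreated cells, dexamethasone-free liposome controls and cells stained directly with 1 to 5 µM DiD for 20 minutes. Run that last tube first, so we can fix any settings before you use your samples.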